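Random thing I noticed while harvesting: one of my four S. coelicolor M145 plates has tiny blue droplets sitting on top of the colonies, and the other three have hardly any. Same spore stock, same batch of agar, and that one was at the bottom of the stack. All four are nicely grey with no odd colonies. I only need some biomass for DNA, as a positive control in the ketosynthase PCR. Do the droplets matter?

No, the droplets don't matter, and all four plates are fine for DNA. The blue is actinorhodin, which M145 normally makes and which often collects in beads of exudate on the water-repellent aerial surface. The bottom plate probably had slightly different humidity or aeration, and the even grey colour shows good sporulation.

For your positive control:

1. Scrape a small loopful from any plate, avoiding agar, which can inhibit PCR.
2. For a quick template, crush it in 50 µL of DMSO, heat at 95 °C for ten minutes and spin. Use 1 µL in a 25 µL reaction, which also supplies enough DMSO to help with the high GC content.
3. For a lasting stock, grow spores in 10 to 25 mL of TSB at 30 °C for about two days in a baffled flask. Young mycelium lyses much more readily than spores, so 30 to 60 minutes with lysozyme at 37 °C followed by your usual kit will do. Use about 10 ng per reaction.

If the crude template gives no band, try a tenfold dilution first. With degenerate type II ketosynthase primers, M145 can amplify from both the actinorhodin and whiE spore pigment clusters, so a single band may give a mixed sequencing read.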